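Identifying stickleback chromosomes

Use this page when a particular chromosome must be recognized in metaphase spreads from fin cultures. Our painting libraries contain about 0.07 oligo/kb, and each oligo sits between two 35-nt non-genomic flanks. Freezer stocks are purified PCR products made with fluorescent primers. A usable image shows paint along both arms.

1. Prepare a 10 µM mixture of four secondaries: both flanks, minus their innermost 2 nt, and both reverse complements. Each needs the primer dye at both ends. Both probe strands bind chromosomes, so two secondaries leave half the flanks vacant.
2. Denature about 1 µL each of mixture and probe together in 18–20 µL of hybridization buffer. Pairing between secondaries does not abolish the gain.
3. Incubate on denatured slides overnight at 37°C, then wash.
4. Initially, compare zero, two and four secondaries at matched exposure, because fish preparations need their own validation.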